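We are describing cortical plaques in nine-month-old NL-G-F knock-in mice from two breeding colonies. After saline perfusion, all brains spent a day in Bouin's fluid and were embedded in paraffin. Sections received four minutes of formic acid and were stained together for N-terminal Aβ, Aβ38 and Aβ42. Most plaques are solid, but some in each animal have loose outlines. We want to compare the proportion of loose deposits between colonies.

Most people would begin by classifying the plaques as they appear and comparing proportions, and that is right here. The reason follows from how the image forms.

First, the mouse deposits Aβ in some shape. Second, fixation holds that material in place. Third, formic acid exposes epitopes, but it can also dissolve aggregated Aβ. Finally, antibodies mark whatever remains accessible. The image therefore represents the deposit only as well as the deposit survives preparation.

In knock-in mice, paraformaldehyde fixation followed by formic acid can leave plaques diffuse and Aβ38 smeared or undetectable. Weak fixation of rapidly formed plaques is a possible explanation, although it is unproven. Bouin's or Davidson's fluid gives solid plaques under the same retrieval.

These brains went into Bouin's, so the condition that produces the misleading haze is absent. Use the existing sections. Define loose and solid outlines beforehand, image matched cortical regions with identical settings, and score them blind to colony. For each mouse, divide loose deposits by all deposits scored, then compare colonies with the animal as the unit.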